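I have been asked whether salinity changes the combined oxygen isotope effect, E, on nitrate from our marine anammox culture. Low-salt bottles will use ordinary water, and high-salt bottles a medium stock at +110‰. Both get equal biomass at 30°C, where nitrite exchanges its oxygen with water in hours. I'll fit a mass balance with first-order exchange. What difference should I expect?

I would be comparing two estimates that rest on one untested description of a fast process. If a fixed part of a model is wrong, the free parts bend to accommodate it, and they needn't bend equally in every condition. People dating evolutionary trees meet this when they lock in a misplaced root and force the branches to take unsuitable durations.

Here I have locked in the exchange law, and E can bend. Heavy water probably amplifies whatever exchange I have missed. Reasoning alone won't give me the sign, but the thin evidence available points to a lower E in heavy water, by several per mil. I could therefore find an apparent salt effect even if salt does nothing.

With exchange this quick, fitted isotope effects can follow the water's label, and E is not exempt just because it is better constrained than its components. I'll give each salinity unlabelled, +25, +55 and +110‰ water in triplicate, fit every bottle alone, and plot the estimates against water δ¹⁸O. Only a flat series gets pooled. If there is a slope, I'll compare salinities at matching labels and report the drift as model uncertainty.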